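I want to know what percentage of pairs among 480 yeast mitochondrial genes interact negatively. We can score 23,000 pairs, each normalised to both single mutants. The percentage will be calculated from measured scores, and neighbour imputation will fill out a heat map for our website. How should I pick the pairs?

Slow-growing parents are the obvious concern, but your normalisation already allows for them.

More interesting is that you're filling a mostly empty table by matching its rows. Thin random sampling leaves rows little common ground, which probably spoils the matching. With half or more missing, a random gene panel crossed against everything can give better imputation. Reports conflict, so compare the designs on a masked dense map if you ever need those predictions for inference.

At 20% coverage your heat map may indeed suffer. But no imputed value enters your percentage, so even bad predictions cannot move it. List all 114,960 pairs, draw 23,000 uniformly at random, and report the fraction scoring negative with its confidence interval.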